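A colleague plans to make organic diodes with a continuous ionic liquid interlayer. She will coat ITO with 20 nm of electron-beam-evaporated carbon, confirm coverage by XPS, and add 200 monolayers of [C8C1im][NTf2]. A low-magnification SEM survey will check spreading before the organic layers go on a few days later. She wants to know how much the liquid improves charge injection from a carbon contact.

The injection result depends on the contact still being carbon, which neither planned check establishes. Evaporated carbon on ITO can open after imidazolium liquids are deposited. At her dose, this liquid stays continuous but can develop pinholes containing nanodroplets, which a coarse survey could miss. Only unquantified SEM images support this, so the effect on current cannot be predicted.

She should start at 100 monolayers, where the liquid spreads completely and treating the surface as carbon is reasonable away from edges. Before adding organic layers, she should inspect pinholes and edges on a spare sample at high magnification. Dosed bare ITO provides a texture reference, and an identically handled coating without liquid reveals preparation damage. Suspect spots need AFM step heights or increased indium XPS signal for confirmation, although liquid may obscure the indium.

Openings in both coated samples call for better coating or handling. Openings only in the dosed sample call for less liquid. If both are free of openings, she should build the diodes at that dose, clear of the coating's edges.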